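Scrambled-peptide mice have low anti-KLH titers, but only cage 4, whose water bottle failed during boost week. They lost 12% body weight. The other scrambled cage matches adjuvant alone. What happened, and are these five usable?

Most likely, dehydration blunted their response to the boost. Mice without water also stop eating, and the resulting corticosterone surge suppresses lymphocytes just when they should be expanding. The normal titers in the other scrambled cage argue against a peptide effect.

These five aren't usable as ordinary controls, because they would pull the control mean down and could make your test peptide look beneficial.

1. Confirm that they have regained weight, and make sure veterinary staff know about the incident. Continued weight loss needs checking for another illness.
2. Compare their pre-boost sera, if available, with the other cage on one plate, alongside the current bleeds. Normal titers before the failure support dehydration, while already low titers suggest a priming problem.
3. Exclude the whole cage from the main analysis because of the documented water failure, regardless of individual titers. State that you decided afterward, and show the results with and without them.
4. Use the remaining scrambled cage and the adjuvant-only group for a provisional comparison. If the scrambled control is essential to your claim, repeat it with concurrent test animals.

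Reboosting after recovery could show that they can respond, but the extra dose would leave them incomparable with the rest. Next time, mix treatments within cages where practical, so one bottle cannot take out so much of one group.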